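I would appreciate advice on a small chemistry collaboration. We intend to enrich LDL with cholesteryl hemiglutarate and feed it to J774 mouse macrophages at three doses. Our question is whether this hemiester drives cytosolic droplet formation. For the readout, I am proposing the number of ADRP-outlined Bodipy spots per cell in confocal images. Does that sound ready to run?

Include LAMP-2 first. With the related hemisuccinate, RAW264.7 cells develop ADRP rings while storage is probably largely endolysosomal, so counting outlines could inflate droplet numbers. That finding varies by laboratory, and your ester and cell line need checking directly.

Label ADRP, LAMP-2 and Bodipy together, under one permeabilization verified for all three. Coinciding rings would show that ADRP cannot serve alone. Run an acetylated LDL control and choose a LAMP-2 threshold its droplets fall below. For your initial dose curve, try counting just the ADRP-positive, LAMP-2-negative spots.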